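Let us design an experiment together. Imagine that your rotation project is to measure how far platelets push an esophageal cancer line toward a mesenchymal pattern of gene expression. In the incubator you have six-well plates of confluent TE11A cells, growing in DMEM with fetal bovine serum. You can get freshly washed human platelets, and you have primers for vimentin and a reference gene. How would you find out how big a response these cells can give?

Most of you would change the medium, add the platelets and come back tomorrow. You would see vimentin mRNA go up, and so you would have no reason to suspect that the cells could do more. But they can. With these cells in this medium, 2 mM EGTA, a calcium chelator, strengthens the induction by platelets. Given alone, it does not shift baseline EMT gene expression.

Now, somebody is thinking that if two is good, four must be safer. Please write this down: more than 3 mM almost wipes out the response. DMEM has about 1.8 mM calcium, and one EGTA binds about one calcium ion. With 2 mM, you are roughly matching the two.

So here is what you do. First, put fresh serum-containing DMEM on the confluent cells. Second, add EGTA to a final 2 mM, including in your no-platelet wells. The tetrasodium salt is fine. Third, without waiting, add citrate-washed platelets to about 2 × 10⁷ per mL. Fourth, leave everything together for 18 to 20 hours. Don't try to fit this into an afternoon, because five hours is too early for vimentin. Finally, rinse away the platelets, extract RNA, and calculate normalized vimentin relative to the no-platelet wells.

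What if your next project uses a different line, medium or platelet preparation? The gain isn't established there, so you try it before you call the cells poor responders. Start with EGTA equal to that medium's calcium, remembering that 2 mM would be an excess in a low-calcium medium. On one plate, run replicate wells of the same platelets with and without EGTA, each with its own no-platelet control. Keep it if induction rises beyond the scatter and the baseline stays put.

For the TE11A plates in your incubator, though, the choice is made: 2 mM EGTA first, and platelets right behind it.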